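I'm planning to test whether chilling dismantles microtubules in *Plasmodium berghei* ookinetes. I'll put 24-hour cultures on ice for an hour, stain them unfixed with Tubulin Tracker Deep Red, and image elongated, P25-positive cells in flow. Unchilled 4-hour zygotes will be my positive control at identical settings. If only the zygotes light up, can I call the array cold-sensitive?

A detector fault wouldn't explain it, since your zygotes would be visible at those settings. However, your control and test cells may differ in permeability, and a reagent that's shut out gives the same blank as a target that's gone. Anatomists probably meet this when retinal cells beneath residual jelly stain weakly and go uncounted. Your ookinete's exterior could do what the jelly does, and you'd wrongly credit the cold.

So no. Even unchilled, intact 24-hour ookinetes can give essentially no signal with this dye. That isn't everyone's experience, so first stain unchilled ones with and without lysophosphatidylcholine pretreatment (250 µg/mL for 2 minutes, then wash). If it helps, use it on both chilled and unchilled ookinetes. Only some cells label even then, so confirm any loss by immunofluorescence on cells fixed while still cold.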